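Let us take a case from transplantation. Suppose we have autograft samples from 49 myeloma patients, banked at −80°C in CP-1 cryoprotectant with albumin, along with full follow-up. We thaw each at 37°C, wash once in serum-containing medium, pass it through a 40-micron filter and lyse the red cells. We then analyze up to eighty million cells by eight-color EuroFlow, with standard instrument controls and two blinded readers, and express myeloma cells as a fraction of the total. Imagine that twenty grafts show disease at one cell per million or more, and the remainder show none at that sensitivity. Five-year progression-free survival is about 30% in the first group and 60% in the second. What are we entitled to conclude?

A myeloma cell in these grafts is dehydrated during freezing, stored, rapidly warmed, and then exposed to osmotic changes during washing and red cell lysis. Some cells die, and survivors may lose surface CD138. An intact cell nevertheless passes easily through a 40-micron filter and remains recognisable through CD38, aberrant CD19, CD45 and CD56 expression, and light-chain restriction.

Selective loss could shift the measured fraction, as could the death of granulocytes in the denominator. A roughly twofold shift would reclassify grafts near the threshold, but burdens can span orders of magnitude, so their ranking should largely survive. Even ten million evaluable cells would yield about ten events at one per million, and eighty million would yield eighty. To manufacture the survival difference, storage damage would have to track later relapse. With common handling, it is more likely to blur a real association.

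The more important limit is causal. A contaminated graft probably comes from a patient with more residual or more resistant disease, and cells surviving in that patient could cause relapse whether or not reinfused cells contribute.

The supported conclusion is that detectable myeloma in stored autografts is associated with poorer five-year progression-free survival in this cohort, about 30% against 60%, although 49 patients give an imprecise estimate. The result does not establish that negative grafts are tumour-free, that the marker is independent of response and cytogenetic risk, or that purging would help.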